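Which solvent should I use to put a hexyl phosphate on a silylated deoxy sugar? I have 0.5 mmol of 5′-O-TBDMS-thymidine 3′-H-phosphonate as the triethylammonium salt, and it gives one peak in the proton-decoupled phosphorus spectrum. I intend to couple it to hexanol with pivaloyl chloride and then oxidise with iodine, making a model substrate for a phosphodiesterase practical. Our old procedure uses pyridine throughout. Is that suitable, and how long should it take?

Run both stages in pyridine as your procedure says, keeping the coupling dry and short.

The solvent becomes a concern when an H-phosphonate is attached to the anomeric position of a reactive sugar. There, pyridine can push out the activated phosphorus group and form an N-glycosyl pyridinium salt, which justifies a day-long coupling in 2,6-lutidine. Your compound does contain a silylated deoxypentose, but its phosphorus is on the 3′ oxygen. The anomeric carbon carries thymine, so there is no anomeric phosphorus group to lose. Changing solvent would only slow you down.

1. Co-evaporate the salt twice with anhydrous pyridine, since water consumes the activator, and dissolve it in 5 mL of the same solvent under nitrogen.
2. Add 0.75 mmol of dry hexanol. Having the alcohol there first lets it trap the activated intermediate as it forms.
3. Add 1.25–1.5 mmol of pivaloyl chloride dropwise at room temperature.
4. After five to ten minutes, check by TLC or ³¹P NMR. The neutral H-phosphonate diester runs well ahead of the starting salt and normally shows two phosphorus signals because it is a pair of diastereomers. Continue promptly, as standing with excess activator encourages side reactions.
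5. Add 0.75–1.0 mmol of iodine in 5 mL of 98:2 pyridine/water and stir for about fifteen minutes.
6. Discharge the remaining iodine with aqueous thiosulfate, extract with chloroform and wash with triethylammonium bicarbonate buffer.
7. Concentrate, chase off the pyridine with toluene, and purify on silica using a methanol gradient in chloroform containing 1% triethylamine.

After oxidation, the two signals should have become one, within a few ppm of zero. Record a proton-coupled phosphorus spectrum as well, because loss of the very large one-bond P–H splitting confirms that the oxidation has finished.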